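## Face-on EDS can change which coating wins

Calcium phosphate coatings anodized onto titanium can give higher Ca/P ratios by energy-dispersive X-ray spectroscopy (EDS) face-on than in polished cross-section. The gap can reach several tenths, even in thick coatings. Choosing the face-on ratio nearest hydroxyapatite's 1.67 can therefore make you discard a mostly hydroxyapatite coating and keep one with none detectable. Rank recipes on cross-sections, which agree better overall with X-ray diffraction (XRD).

One possible, untested explanation is that face-on spectra blend different depths. Alternatively, the surface may carry calcium-rich residue that wet polishing removes. Sections would then miss real surface calcium, so report both values.

## Measuring Ca/P in cross-section

1. Collect face-on spectra and thin-film XRD patterns first, because sectioning destroys the specimen.
2. Section and polish. Mounting in conductive epoxy, wet grinding at 220 grit, and polishing with 9 µm diamond and then 0.02 µm colloidal silica is workable.
3. Run three line scans across each coating at 12 kV and 5,000–10,000×.
4. For thick coatings, collect three points per micrometer and calculate atomic Ca/P over the outermost 2 µm.
5. For coatings about 1 µm thick, ten points per micrometer over the outermost 0.5 µm is workable, although the beam also samples beyond this window.
6. Confirm phases by XRD, and trust it over Ca/P on whether hydroxyapatite is present.

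## Which coatings this covers

The mismatch occurs on grade 4 titanium anodized in orange-juice electrolytes, among coatings roughly 1–30 µm thick measured at 12 kV. Its reach to other alloys, electrolytes, waveforms or beam voltages isn't established, nor is the absolute accuracy of section ratios. Some coatings read similarly both ways, and a mixed-phase coating can read low in section despite containing hydroxyapatite.

## Checking whether you can skip sectioning

Measure several areas face-on and then in section at the same voltage, recalibrating first if a flat hydroxyapatite standard reads far from 1.67. Include your face-on favorite and any recipe you would reject for reading high, because agreement on one coating doesn't clear another. If the views agree within scatter, keep using face-on EDS for those recipes. Otherwise, keep sectioning. This detects a mismatch but not its cause, because sectioning changes the sampled depth and may also remove residue.

## Choosing the measurement

Use face-on EDS to confirm that calcium and phosphorus are present, or to measure polished, residue-free material known to be uniform in depth. If you only need to know which recipe forms mostly hydroxyapatite, use XRD on intact specimens. If you need to rank anodized coatings by near-surface Ca/P, section them before rejecting any recipe.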